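Can a mutant point in exactly the wrong direction? In one bacterial kinase, changing tail tyrosines to phenylalanine lowers polysaccharide production, suggesting that their phosphorylation helps. Yet inactivating the kinase raises production. The substitution probably also disrupts a contact between subunits. Whenever one part serves two purposes, altering it tests both.

Exercise.

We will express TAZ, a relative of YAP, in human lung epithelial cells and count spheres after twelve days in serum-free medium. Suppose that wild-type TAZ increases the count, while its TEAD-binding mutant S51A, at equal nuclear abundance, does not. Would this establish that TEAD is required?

Solution. The inference rests on one edited site having one purpose. S51A matches the phenylalanine swap, TEAD binding matches phosphorylation, and any other partner using that surface matches the subunit contact. TEAD could be credited with another protein's work.

For TAZ this is a suspicion. However, in basal-type mammary cells the equivalent YAP mutant, S94A, also weakens association with serum response factor, and abolishes sphere and IL6 responses that TEAD depletion increases.

Conclude only that the mutated region matters. Then compare vector and wild-type TAZ under control shRNA and shRNA against all expressed TEADs, confirming that CYR61 and ANKRD1 fall. A true requirement should erase TAZ's advantage over vector in otherwise healthy cells.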